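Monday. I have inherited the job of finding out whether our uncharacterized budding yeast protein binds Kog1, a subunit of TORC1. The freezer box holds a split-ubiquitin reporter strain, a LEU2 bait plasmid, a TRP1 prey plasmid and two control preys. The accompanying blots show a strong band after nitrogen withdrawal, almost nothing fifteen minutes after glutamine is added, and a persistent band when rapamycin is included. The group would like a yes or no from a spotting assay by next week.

Those blots worry me. Agar that supports colonies also feeds the cells, so my prey could be destroyed throughout the assay. An empty spot would tell me little.

Could I add rapamycin? At 200 ng/mL it would arrest the growth I am measuring, and a dose that permits colonies might let destruction continue. It would also perturb my bait's complex. I will go after the likely destroyer, the proteasome, so that even phosphorylated prey can accumulate while our ordinary strain grows.

I need three synthetic dextrose agars: −Leu/−Trp to check growth, plus −Leu/−Trp/−His and −Leu/−Trp/−Ade. I will keep the selections separate, since a weak signal might fail a double demand.

I will dissolve MG-132 in DMSO at 7.1 mg/mL, or 15 mM. Once the autoclaved agar is near 55°C, each liter gets 5 mL of stock and 0.3 mL of 10% SDS. That makes 75 µM drug, 0.5% DMSO and 0.003% SDS. I must remember the detergent, because uptake is poor without it. A twin set gets just DMSO and SDS.

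On every plate I will spot tenfold dilutions, starting at OD600 1, of Kog1 with my prey, with the positive prey and with the negative prey. Then they get three days at 30°C.

My answer is yes if the pair beats the negative on the same selective plate and matches it on −Leu/−Trp. If that happens only with MG-132, it fits with turnover having concealed binding. Should the controls struggle, the twin plates will show whether the drug is to blame, and if so I will use less.

These concentrations are not optimized, so I will not report a no until a blot shows that treatment raises the prey's level. I should not expect to rescue vacuolar turnover, weak expression or a misoriented fusion. A yes needs an in vitro binding test too, since the drug spares many proteins.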